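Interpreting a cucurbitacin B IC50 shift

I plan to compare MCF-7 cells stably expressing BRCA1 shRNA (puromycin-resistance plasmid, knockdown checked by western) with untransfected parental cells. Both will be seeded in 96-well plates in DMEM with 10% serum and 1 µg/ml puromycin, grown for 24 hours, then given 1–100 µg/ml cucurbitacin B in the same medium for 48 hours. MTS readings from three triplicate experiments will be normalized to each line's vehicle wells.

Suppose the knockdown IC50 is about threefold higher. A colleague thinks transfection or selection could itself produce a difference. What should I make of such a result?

A threefold higher IC50 would seem to mean that losing BRCA1 makes the cells resistant to cucurbitacin B. Your colleague is right that selected lines can differ for unrelated reasons, but there is a more direct problem in the medium: the parental cells have no puromycin resistance.

They will spend 72 hours in 1 µg/ml puromycin, a dose commonly used to kill untransfected MCF-7 cells over a few days. Their curve will therefore come from dying cells exposed to two drugs, while the knockdown cells are largely protected from one. Normalizing to vehicle wells cannot repair this, because those wells will also be dying, leaving a weak signal from unrepresentative survivors. That could easily create a threefold shift, and the western does not address it.

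The result could not be attributed to BRCA1. Repeat the assay with puromycin omitted from both lines, and compare against a non-targeting shRNA line selected in the same way. A shift that persists, ideally with a second BRCA1 shRNA, would support a real effect.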